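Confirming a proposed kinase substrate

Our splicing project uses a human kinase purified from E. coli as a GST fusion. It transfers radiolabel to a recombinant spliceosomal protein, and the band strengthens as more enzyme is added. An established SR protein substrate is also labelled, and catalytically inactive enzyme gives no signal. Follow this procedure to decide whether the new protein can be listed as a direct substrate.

The decision turns on whether labelling survives removal of GST. A fusion preparation can have a wider substrate range than the kinase alone. Labelling of the SR protein proves only that the enzyme works, and inactivating the kinase abolishes tag-enabled reactions along with genuine ones. Papers using the same fusion cannot settle the matter either.

1. Divide one batch in two. Cut GST from one portion and clear away the tag and protease. Mock-treat the other, so that handling and batch differences cannot explain the outcome.
2. Inspect both on a stained gel, because leftover fusion could sustain the signal and degradation could erase it.
3. Add a construct with a small tag, and if possible one from a second host, as an independent check.
4. Titrate each form to find its linear range. Saturated reactions make unequal activities look alike.
5. Run all forms against both proteins side by side, with matched molar concentrations, times and exposures. Subtract background and express candidate labelling as a fraction of SR protein labelling. This distinguishes altered specificity from a generally weaker enzyme.
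6. Test the candidate within its native complex, and titrate in parallel any other kinase known to target the site. These reactions show whether the site is accessible and the activity substantial.
7. Word the record to fit the outcome. Comparable fractions across forms, with the inactive mutant blank, support direct phosphorylation in vitro at the measured relative efficiency. Selective loss of candidate labelling means that the activity depends on the tagged preparation. Loss of both signals suggests enzyme damage.

How commonly GST has this effect is unknown, so check each kinase unless its untagged form already shows the activity under comparable conditions. A missing band means only that this assay detected nothing, and a confirmed band does not establish a function in cells.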